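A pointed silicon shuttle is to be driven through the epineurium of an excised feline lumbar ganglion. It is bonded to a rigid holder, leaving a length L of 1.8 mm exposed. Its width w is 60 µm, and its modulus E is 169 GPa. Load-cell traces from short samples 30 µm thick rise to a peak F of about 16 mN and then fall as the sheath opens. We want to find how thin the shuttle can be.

Until that peak, the shuttle is a column under growing compression. It penetrates only if F arrives before its buckling load, which depends on how the tip is restrained.

A point held in place would give an effective length of 0.7L. On a ganglion, however, the point may glide over the curved surface or push the tissue into a roll. Restraint differs at each contact, so we assume none.

For a clamped column whose free tip deflects by δ, moment balance under load P gives EIy″ = P(δ − y). Hence y = δ(1 − cos kx), with k² = P/(EI). Requiring y(L) = δ gives kL = π/2, so P = π²EI/(2L)².

Substituting I = wt³/12 and P = F yields t = [48FL²/(π²Ew)]^(1/3), or about 29 µm.

Assuming pinning inflates capacity by (2/0.7)², roughly eight, and halves the thickness. An ordinary safety factor cannot absorb that error.

Take 29 µm as the baseline, add margin for scatter and tolerance, and recheck F at the final thickness. Behavior exactly at the limit is untested, so confirm the design with filmed insertions into fresh ganglia.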